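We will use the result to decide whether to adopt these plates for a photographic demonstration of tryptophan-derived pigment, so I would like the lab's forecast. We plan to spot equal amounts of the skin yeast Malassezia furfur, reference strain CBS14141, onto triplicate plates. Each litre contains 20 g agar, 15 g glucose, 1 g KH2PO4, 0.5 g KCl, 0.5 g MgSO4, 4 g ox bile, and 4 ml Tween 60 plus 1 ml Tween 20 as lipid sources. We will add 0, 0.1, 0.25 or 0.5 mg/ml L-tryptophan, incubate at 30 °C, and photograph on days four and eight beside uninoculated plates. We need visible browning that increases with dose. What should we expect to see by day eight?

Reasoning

Malassezia furfur makes brown indole pigments when tryptophan is its main nitrogen source, and this recipe contains no peptone or ammonium to compete with it. Ox bile does bring some nitrogen, largely as glycine and taurine joined to bile acids, which could dampen the response. However, those amino acids must first be released, whereas tryptophan is immediately available. Bile is more likely to support slight background growth than to abolish pigmentation.

The doses correspond to about 0.5, 1.2 and 2.4 millimolar, and the growing yeast will steadily consume them. A 25 ml plate holds 2.5 to 12.5 mg of tryptophan against 375 mg of glucose, so nitrogen should run short before carbon. Some tryptophan will become biomass, leaving the lowest dose with little colour. Still, a small molecule diffuses a centimetre or two through agar in eight days, so each spot can draw on a sizeable reservoir. Depletion should tend to separate the doses, because richer plates keep supplying precursor for longer.

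Acidification during growth could alter the shade, as the phosphate offers little buffering. There is no ammonium uptake to drive a steep fall in pH, though, and growth limited by nitrogen restricts acid output. The Tweens supply the fatty acids this yeast requires, and 30 °C suits it, so poor growth is also unlikely.

Tryptophan can yellow through oxidation, and bile has its own tint. Both should be weak beside pigment concentrated at a colony, and the uninoculated plates will show their contribution directly.

By day eight, visible browning that increases with dose is the likely result. Expect thin, cream-coloured growth without tryptophan, a faint tan at 0.1 mg/ml, clearer brown at 0.25 and the deepest colour at 0.5, probably spreading into the surrounding agar. Day four should show a paler version. Confidence is fairly high for the overall trend and lower for the visibility of the smallest step. The plates can go ahead as planned.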